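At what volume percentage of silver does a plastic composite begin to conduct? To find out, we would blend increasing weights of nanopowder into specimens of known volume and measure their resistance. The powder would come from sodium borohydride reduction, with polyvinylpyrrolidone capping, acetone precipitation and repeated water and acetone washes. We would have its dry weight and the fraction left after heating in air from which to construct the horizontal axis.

Start with what the balance weighs. Silver powder made this way retains sodium borate, so its mass fractions satisfy

1 = s + p + w + b,

where s is silver, p is polymer, w is water and b is water-free borate. Heating removes p and w, leaving

r = s + b.

Thus r is an upper bound on s, and further heating cannot separate the two unknowns. X-ray diffraction checks for the salt, through tincalconite or borax peaks below silver's first near 38° 2θ with Cu Kα. It cannot supply s, because it misses polymer and noncrystalline salt.

We therefore need a measurement specific to silver. Digest a powder mass m in nitric acid, dilute to volume V, and find the silver concentration C by atomic absorption. Then

s = CV/m.

A specimen of volume U cm³ containing M grams of powder has a silver volume fraction

φ = Ms/(10.49U),

since silver's density is 10.49 g/cm³. Substituting r would inflate the conduction threshold by r/s. Plot resistance against φ calculated from the assayed s.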